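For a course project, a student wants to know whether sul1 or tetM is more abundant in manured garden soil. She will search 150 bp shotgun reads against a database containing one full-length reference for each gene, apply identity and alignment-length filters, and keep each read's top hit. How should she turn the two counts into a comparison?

Shotgun sequencing samples fragments roughly at random, so a gene's expected read count n is proportional to its copy number c times its length L. It follows that c is proportional to n/L, provided the reads are credited to the right gene.

That condition can fail when references are almost identical. CARD v3.1.4, for example, holds OXA-4 alongside two shortened copies, OXA-33 and OXA-140. Reads tie among them, and selecting one hit divides n among names. There, one would trace the short entries to the full gene and look to assembly before naming an allele.

The student's database has just one complete entry per target. The two genes are also unrelated, with sul1 encoding a dihydropteroate synthase and tetM a ribosomal protection protein. A read passing her filters for one has no equally good match in the other, so each count stays whole.

Both counts come from one library, so sequencing depth cancels. She should keep the top hits and report the sul1 to tetM ratio as (sul1 reads / sul1 length) / (tetM reads / tetM length).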